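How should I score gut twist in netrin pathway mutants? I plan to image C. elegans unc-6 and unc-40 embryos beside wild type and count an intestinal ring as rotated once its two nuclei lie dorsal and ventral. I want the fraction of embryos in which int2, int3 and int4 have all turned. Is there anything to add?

Best answer: Add a membrane label. In these mutants, rings with defective rotation can still show dorsal and ventral nuclei, though how often hasn't been counted. By cell outlines, almost no embryos complete all three rotations.

Image uncompressed, stage-matched embryos at 393–441 minutes. In transverse confocal projections, look for cells roughly centred on the dorsal and ventral midlines. Most wild types should pass in all three rings. Also take gentle time-lapse movies from before rotation, because mutant int2 usually turns backwards when it does turn. Score by boundaries, and record direction separately.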